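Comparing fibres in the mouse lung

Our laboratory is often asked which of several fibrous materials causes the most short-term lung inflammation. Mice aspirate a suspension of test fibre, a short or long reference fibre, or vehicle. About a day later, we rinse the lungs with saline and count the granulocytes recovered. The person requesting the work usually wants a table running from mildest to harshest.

A table built from counts alone can list the harshest fibre as mild, possibly because congested regions return few cells. How often this happens is unknown, so check each experiment.

1. Reserve unrinsed mice in every group, matching dose and timing, because rinsing disturbs the evidence.
2. Fix, section and stain all lobes, since damage is patchy.
3. Grade infiltrates, granulomas and thickening blind, so expectations cannot sway you.
4. Accept the order where grades and counts agree. Mark severe lesions with modest counts as unresolved, because those counts are probably underestimates.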